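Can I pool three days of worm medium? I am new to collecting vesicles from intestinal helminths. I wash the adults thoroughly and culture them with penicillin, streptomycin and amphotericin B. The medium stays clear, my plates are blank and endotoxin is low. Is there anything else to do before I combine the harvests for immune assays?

**Best answer:** Yes, test each day's medium for mycoplasma by PCR, and pool only those negative by both PCR and plating. Gut worms can carry it through your washes and drugs without triggering any of your checks. It then purifies with the vesicles and can activate immune cells.

Next time, also include ciprofloxacin, using 10 µg/mL in every wash and 5 µg/mL in every day's medium, and keep testing daily. That recipe comes from experience with one species, so try yours with and without it, watching contamination, movement and vesicle activity.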